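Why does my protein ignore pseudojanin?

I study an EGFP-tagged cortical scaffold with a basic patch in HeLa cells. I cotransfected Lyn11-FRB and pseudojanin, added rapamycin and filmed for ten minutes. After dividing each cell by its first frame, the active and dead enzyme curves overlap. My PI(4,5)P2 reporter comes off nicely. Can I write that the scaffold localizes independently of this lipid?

Not yet. Have you measured it in cells without Lyn11-FRB? That anchor may have displaced some scaffold before you started filming. Your dead control carries it too, dividing by frame one erases the difference, and the reporter only shows that depletion worked. Nobody knows how common this is, but you can check easily.

Set up scaffold alone, scaffold plus anchor, the full mix and free EGFP, with equal total DNA, similar expression and the same timing. Skip rapamycin. Compare raw L = 100 × M/(M + C), using mean membrane (M) and cytosolic (C) intensities. If the anchor pushes L toward the EGFP value, your movies had little room to show release. Try less anchor, then verify both baseline recovery and reporter release.

Either way, test your negative with about 14 hours of constitutively active 5-phosphatase IV and no anchor, against inactive enzyme and scaffold alone. In separate wells, a PI(4,5)P2 reporter should leave while a phosphatidylserine reporter stays. Scaffold loss only with active enzyme would support dependence, although prolonged depletion can act indirectly.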